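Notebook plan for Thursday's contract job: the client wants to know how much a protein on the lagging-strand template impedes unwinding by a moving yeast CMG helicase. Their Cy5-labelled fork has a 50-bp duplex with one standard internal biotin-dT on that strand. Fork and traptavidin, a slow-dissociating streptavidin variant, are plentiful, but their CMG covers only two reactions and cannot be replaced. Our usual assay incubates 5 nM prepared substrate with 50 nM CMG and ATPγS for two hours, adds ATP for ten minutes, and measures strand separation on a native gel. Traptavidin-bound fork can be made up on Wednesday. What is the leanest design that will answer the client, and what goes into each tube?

The gel reports the fraction of forks separated, which depends on how many acquired a productive helicase and how well those helicases then travelled. The client is asking only about travel. Two reactions can provide the comparison, using the same biotinylated fork with and without traptavidin, but only if they begin with equal loading.

That is the weakness of preparing bound fork on Wednesday. Traptavidin would be present throughout the two-hour loading step, where a bulky protein on a small substrate could change how CMG engages the fork. Less product would then be reported as obstruction even if every moving helicase passed freely. This is only a risk, but there is no enzyme left to investigate it afterwards. Loading one mixture and splitting it removes the ambiguity at no cost, since ATPγS holds CMG near the junction and biotin binding takes only minutes.

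Late addition could fail if loaded CMG covered the biotin, although a site within the duplex ahead of the enzyme should remain accessible. Tetravalent traptavidin could bridge forks, but a large excess favours one fork per tetramer. Spontaneous loss of the block is unlikely over ten minutes, and a separate unbiotinylated fork would spend enzyme on a modification both tubes already share.

The endpoint is a more substantial limitation. A helicase that pauses and then passes may give the same ten-minute yield as one that never pauses. Withdrawing small aliquots exposes an appreciable delay without needing additional CMG.

Load all the CMG at 50 nM onto 5 nM traptavidin-free biotinylated fork with ATPγS for two hours, then split equally. Add 500 nM traptavidin to one tube and matching buffer to the other, wait ten minutes, and add ATP. Quench aliquots at zero, two, five and ten minutes, using the zero-time band shift to confirm occupancy. I am reasonably confident this will reveal substantial obstruction, though the estimate will be unreplicated.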